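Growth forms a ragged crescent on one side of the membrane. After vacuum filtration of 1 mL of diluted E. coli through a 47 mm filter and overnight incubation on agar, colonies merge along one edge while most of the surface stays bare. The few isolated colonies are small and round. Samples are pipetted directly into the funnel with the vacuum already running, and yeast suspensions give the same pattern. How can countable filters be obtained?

Your sample is almost certainly being pulled through where it lands. One millilitre is too little to cover a 47 mm membrane, and with the vacuum running it has no time to spread.

With the vacuum off and any residual suction released, add about 20 mL of sterile saline or PBS to the funnel. Pipette in the sample, swirl, and only then apply gentle vacuum. Rinse the walls with another 20 mL, release the vacuum once drained, and roll the membrane onto the agar, cell side up, without trapping air.

Aim for 20 to 80 colonies per filter. The merged crescent may hide far more cells than you expect, so run your current dilution alongside tenfold and hundredfold further dilutions, starting with the most dilute.

If growth remains lopsided, check that the funnel is level and the membrane lies flat on a clean support. Filtering 20 mL of dilute methylene blue through a spare cellulose ester membrane is a quick test, since patchy staining suggests uneven flow from a blocked or poorly seated support. If staining is even, look for gaps between the membrane and agar, or pooled moisture washing cells sideways, and use surface-dried plates incubated upside down.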